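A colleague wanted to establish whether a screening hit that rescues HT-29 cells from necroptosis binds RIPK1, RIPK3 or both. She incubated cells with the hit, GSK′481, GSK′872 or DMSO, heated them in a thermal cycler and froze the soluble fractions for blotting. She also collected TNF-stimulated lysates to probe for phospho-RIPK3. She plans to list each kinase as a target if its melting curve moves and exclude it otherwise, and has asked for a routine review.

The RIPK1 arm is sound, but this design cannot exclude RIPK3. Although GSK′872 binds and inhibits purified RIPK3, its curve in a cellular thermal shift assay should be expected to overlap with DMSO, even at 20 µM. Her rule would classify the reference itself as a nonbinder. The phospho-RIPK3 blot cannot help, because blocking RIPK1 upstream also removes that signal. She should proceed as follows.

1. Obtain both recombinant human kinase domains. Heat 6–12 µg protein in 25 µl with SYPRO Orange from 25 to 80 °C at 1 °C per minute. Dilute the hit threefold from 30 µM, and include vehicle and, for RIPK3, 30 µM GSK′872.

2. Cut each trace after its peak and fit a Boltzmann sigmoid to find the melting temperature, Tm. Subtract the vehicle Tm and fit ΔTm = ΔTmax × C/(K + C), where C is concentration. Report K as an apparent affinity, since it can exceed the enzymatic IC50 more than tenfold.

3. Confirm by ATP-site competition or ADP detection. For ADP detection, start with 10 nM RIPK3 or 200 nM RIPK1 and 10 µM ATP for four hours. Let 1 µM GSK′872 define complete RIPK3 inhibition.

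4. Keep the cellular assay for RIPK1, with GSK′481 as its control. Treat at 20 µM for one hour and heat for three minutes across 44–52 °C. Any RIPK3 series should start at 45–53 °C and be recentered on the vehicle curve. A reproducible shift there deserves follow-up.

5. Accept negatives only where the positive control responded. If GSK′872 shifts and inhibits purified RIPK3 and the hit does neither, the hit probably spares that domain.

The missing cellular shift is unexplained and rests on a few western blot replicates in few cell types, so small shifts may have escaped notice. Another ligand that reproducibly moves RIPK3 in her cells could serve as a control.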